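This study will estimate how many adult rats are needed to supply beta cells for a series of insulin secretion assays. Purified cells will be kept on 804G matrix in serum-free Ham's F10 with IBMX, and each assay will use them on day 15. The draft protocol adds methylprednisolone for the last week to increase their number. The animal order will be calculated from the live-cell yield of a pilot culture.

**Exposure.** The draft is amended so that 1 µM methylprednisolone begins on day 1, with medium and steroid renewed every 72 hours. These cells remain viable but lose their proliferative response to this steroid by day 6. A pilot treated only in its last week would therefore understate the achievable yield and inflate the animal order. A day 3 start raises DNA synthesis, but a gain in cell number is established only for treatment from the beginning of culture.

**Measurements.** Live cells will be counted on days 1 and 15 in steroid and vehicle wells. Parallel wells will receive 10 µM EdU on days 3–6 to confirm a response.

**Calculation.** For each preparation, expansion equals the day 15 count divided by the day 1 count. Roughly 1.5-fold is expected with steroid. The number of rats equals the cells required divided by the product of day 1 live cells per rat and mean expansion, rounded up.

**Decision.** Late-start wells will be excluded from this estimate. The order will be based on cultures treated continuously from day 1.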